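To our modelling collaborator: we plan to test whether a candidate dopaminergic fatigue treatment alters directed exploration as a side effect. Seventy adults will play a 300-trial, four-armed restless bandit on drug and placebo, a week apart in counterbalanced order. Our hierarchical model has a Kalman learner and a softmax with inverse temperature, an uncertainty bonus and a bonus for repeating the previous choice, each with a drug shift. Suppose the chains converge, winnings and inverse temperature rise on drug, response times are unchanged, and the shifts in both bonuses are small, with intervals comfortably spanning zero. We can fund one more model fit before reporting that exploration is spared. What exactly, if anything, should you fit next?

Higher winnings and a higher inverse temperature fit together, since people who follow their value estimates more consistently should earn more. With converged chains and little movement in either bonus, the natural reading is that the drug reduces choice noise and spares directed exploration.

Practice is unlikely to have produced that pattern, because order is counterbalanced. Unchanged response times give little reason to buy a diffusion model. A change in learning could leak into inverse temperature, but would largely preserve which arms count as most uncertain. Whether temperature multiplies the bonuses matters for interpretation, but the existing posterior already contains both scalings.

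For a real effect to have vanished, something would need to mirror uncertainty closely, and choice history does. Kalman uncertainty falls when an arm is sampled and grows while it is neglected. A habit builds when an arm is sampled and fades while it is neglected. Your repetition bonus remembers only one trial, so any attraction to arms chosen two, three or five trials ago can be absorbed as a smaller uncertainty bonus.

That coefficient may therefore measure information seeking minus lingering habit. A drug that raised or lowered both could leave it flat, with little movement in the one-trial term. Exact cancellation would be a coincidence, but partial cancellation could pull a modest effect inside your interval. Since dopamine plausibly affects both processes, and your claim rests on a null, this deserves the money.

I would refit the same model with the repetition bonus replaced by an exponentially decaying choice trace for each arm, estimating its weight and decay hierarchically, each with a drug shift. Keep the other shifts, so that your present model is the special case of immediate forgetting. Decide beforehand what change in the uncertainty bonus would matter, and report exploration as spared only if the new interval excludes it. I am fairly confident this is the most useful fit, although your conclusion may well survive it.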